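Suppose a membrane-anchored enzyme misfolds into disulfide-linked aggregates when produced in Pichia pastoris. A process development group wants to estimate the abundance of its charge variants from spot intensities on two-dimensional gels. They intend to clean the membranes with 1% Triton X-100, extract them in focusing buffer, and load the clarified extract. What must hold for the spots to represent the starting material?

Only dissolved protein gets loaded, so:

Loaded target = starting target × fraction retained through washing × fraction dissolved.

Both fractions must approach one. For certain single-pass proteins aggregated in Saccharomyces, Triton washing collapses the second. For Pichia, measure both.

Prepare unwashed, Triton-washed and detergent-free washed portions. Extract with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, centrifuge, and immunoblot equal proportions of input, washes, extract and pellet under reducing conditions. Keep Triton if all extracts hold most of the target. Drop it if it diverts target into pellet or washes.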